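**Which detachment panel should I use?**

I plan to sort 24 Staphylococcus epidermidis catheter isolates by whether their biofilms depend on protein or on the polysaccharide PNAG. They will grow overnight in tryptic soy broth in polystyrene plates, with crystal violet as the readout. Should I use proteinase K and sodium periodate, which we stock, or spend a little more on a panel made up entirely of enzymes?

**Best answer**

Ask what each reagent does to its target, given that you will score only whether material leaves the well. A treatment can alter a polymer chemically and still leave its chains long enough to hold everything together. The polymer then looks unimportant when it is bearing the load.

Periodate opens sugar rings, but cutting the backbone takes further hydrolysis. That is probably why some PNAG-dependent S. epidermidis biofilms survive it. If one of those also needs protein, your cheaper panel will call it simply proteinaceous, and your PNAG count will be too low.

Periodate resistance does not show that PNAG is dispensable, even when proteinase K works and a reference biofilm detaches. So choose the enzymes, and make one of them dispersin B, which cleaves PNAG. Treat parallel washed wells with dispersin B at 20 µg/ml for 30 minutes at 30°C, or proteinase K at 100 µg/ml for two hours at 37°C, each against its own buffer. Record removal by dispersin B alone as PNAG-dependent, and removal by both as mixed.

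Labs differ here, and some see no periodate resistance at all. Check your collection by adding periodate wells and looking for isolates that are positive on an anti-PNAG blot, resist periodate and detach with dispersin B.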